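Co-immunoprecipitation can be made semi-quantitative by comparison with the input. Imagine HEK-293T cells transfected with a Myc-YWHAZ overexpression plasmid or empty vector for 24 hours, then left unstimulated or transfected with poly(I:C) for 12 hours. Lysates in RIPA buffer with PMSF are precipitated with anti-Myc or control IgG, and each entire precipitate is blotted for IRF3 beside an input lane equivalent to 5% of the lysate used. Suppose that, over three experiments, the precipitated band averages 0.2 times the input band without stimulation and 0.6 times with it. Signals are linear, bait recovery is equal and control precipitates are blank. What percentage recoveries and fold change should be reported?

The input lane represents only 5% of the lysate, whereas the whole precipitate was loaded, so each band ratio must be multiplied by 5%. IRF3 recovery is therefore 0.2 × 5% = 1% without stimulation and 0.6 × 5% = 3% with poly(I:C), a threefold increase.

Could the tag or overexpression be promoting the association? That would matter for a claim about endogenous YWHAZ, but these figures describe recovery with Myc-YWHAZ, and the same bait is recovered equally in both conditions. With linear signals and blank controls, no correction is needed. Report that Myc-YWHAZ co-precipitated 1% of input IRF3 at rest and 3% after stimulation, a threefold rise averaged over three experiments.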